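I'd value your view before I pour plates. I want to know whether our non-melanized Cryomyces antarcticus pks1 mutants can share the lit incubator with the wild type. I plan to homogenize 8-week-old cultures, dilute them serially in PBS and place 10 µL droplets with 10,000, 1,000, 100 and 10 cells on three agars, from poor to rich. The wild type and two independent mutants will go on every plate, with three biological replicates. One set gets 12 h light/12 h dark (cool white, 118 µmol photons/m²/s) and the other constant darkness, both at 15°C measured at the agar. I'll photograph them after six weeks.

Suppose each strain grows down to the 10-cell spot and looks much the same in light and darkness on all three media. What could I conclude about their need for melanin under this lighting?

Let's ask what could hide a harmful effect of light. In a 10,000-cell spot, upper cells could come to shade lower ones. But ten cells spread over a droplet's footprint, even as small clumps, are essentially fully exposed, and the mutants have no melanin to shade each other with. To mislead us, shading would have to rescue those sparse founders too, which is unlikely.

Could a six-week photograph miss an early delay? It could miss a small one, but this fungus grows slowly, so a substantial daily setback should leave smaller or fewer colonies in the dilute spots. We also compare each strain with itself in darkness at the same agar temperature, and have agreement across two independent mutants and three media.

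We can therefore conclude that melanin is not needed for apparently normal growth under this cool white light at 118 µmol photons/m²/s, 12 hours daily, at 15°C on these agars. That leaves open whether it protects against UV or full sunlight. Pour the plates as planned, and if that is the result, the mutants can share the lit incubator with the wild type.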